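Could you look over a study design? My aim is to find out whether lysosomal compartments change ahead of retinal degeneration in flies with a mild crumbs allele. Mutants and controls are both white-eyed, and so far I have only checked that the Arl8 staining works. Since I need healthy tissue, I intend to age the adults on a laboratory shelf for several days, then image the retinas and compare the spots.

The shelf is the weak point. Room lighting may supply only a tenth of what this light-dependent phenotype needs, leaving the genotypes looking alike. Give the flies bright days and let dark nights protect the tissue.

House adults at 25°C on carotenoid-containing food for five days, alternating 12 hours of 2,100–2,500 lux at vial level with 12 hours of darkness. Retinas should remain intact through day ten. Leaving the lamps on overnight hides the difference by making controls cluster as well.

Process the genotypes in parallel, midway through the light period. Before measuring, verify that control Arl8 compartments line up along the photoreceptors and that phalloidin shows undamaged mutant rhabdomeres. These checks matter because the recipe rests on a single allele and laboratory, and failure in dim light is inferred.

Outline ommatidia without using Arl8, in slices at least 1 µm apart, and threshold at the regional mean plus five standard deviations. Compare size and intensity per fly, relative to concurrent controls. Expect larger, brighter mutant spots, with the increase disappearing in dark-kept siblings.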